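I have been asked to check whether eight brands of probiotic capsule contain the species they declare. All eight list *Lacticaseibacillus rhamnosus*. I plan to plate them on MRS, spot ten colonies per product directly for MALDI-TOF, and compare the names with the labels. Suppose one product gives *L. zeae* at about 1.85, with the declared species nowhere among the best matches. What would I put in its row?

I would pencil in probable *L. rhamnosus*. On a Microflex LT with the stock Biotyper 3.1.66 library, which is our setup, some directly spotted supplement isolates of that species come back as *L. zeae* at 1.700–1.999. They miss their own library entries, so the match list cannot rule the species out. Copying the top hit would misname them, and writing only the genus would leave my label question unanswered. I'll order the *L. rhamnosus*-specific primers PrI/RhaII and run that PCR first, expecting nearly all to be positive. Positives go down as *L. rhamnosus*, confirmed with a second species-specific PCR.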